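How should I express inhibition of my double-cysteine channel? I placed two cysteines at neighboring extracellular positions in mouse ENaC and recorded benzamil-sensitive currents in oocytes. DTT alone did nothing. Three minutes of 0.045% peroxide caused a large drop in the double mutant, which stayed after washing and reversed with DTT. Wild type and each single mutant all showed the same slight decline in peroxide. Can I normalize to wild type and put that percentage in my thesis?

Yes, you can. For each oocyte, divide benzamil-sensitive current after peroxide by that before to get R. Then use the construct means to report 1 − R_double / R_wildtype, with uncertainty from both groups.

That calculation overstates a link's effect when peroxide inhibits through one engineered cysteine on its own. The warning sign is a single mutant that loses more current than wild type and does not regain it with DTT. Both of your singles match wild type, so you do not have that problem. The response expected without linking, R_single1 × R_single2 / R_wildtype, reduces to R_wildtype in your case, and there is no reason to repeat the work with another oxidant.

Your other observations fit a peroxide-induced disulfide, since the extra inhibition requires both cysteines, survives washout and yields to DTT. The lack of an initial DTT response also gives no sign of existing bonds.

Label the percentage as inhibition of whole-cell current. Converting it to inhibition per channel would require knowing what fraction became linked.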